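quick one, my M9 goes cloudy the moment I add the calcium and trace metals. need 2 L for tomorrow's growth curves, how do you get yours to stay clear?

Add the calcium and metals only once everything is diluted, because they precipitate as phosphates in concentrated salts. Remake the cloudy batch, as it will distort your OD readings.

For 2 L, start with about 1.55 L of cool sterile water. Stir in 0.2 mL of 1 M calcium chloride, 4 mL of 1 M magnesium sulfate, 400 mL of 5x M9 salts and 40 mL of 20% glucose, in that order, all sterilised separately. Add the trace metals last, dropwise, and don't autoclave the mixture.

If the metals still cloud it, make a fresh, filter-sterilised stock with EDTA or citrate to keep the iron dissolved. Try 100 mL tonight. If haze persists, E. coli usually grows fine without added calcium, provided you omit it from every culture you're comparing.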